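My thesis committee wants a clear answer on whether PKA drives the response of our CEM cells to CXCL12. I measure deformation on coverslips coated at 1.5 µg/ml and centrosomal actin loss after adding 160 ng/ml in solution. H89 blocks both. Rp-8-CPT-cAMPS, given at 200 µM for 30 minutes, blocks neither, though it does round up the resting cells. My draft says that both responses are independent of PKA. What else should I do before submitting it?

Describe the result as unresolved for now. H89 competes with ATP, whereas your antagonist competes with cAMP. Its IC50 is roughly Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP level for half-maximal activation. It could therefore work at rest and fail under strong stimulation. The first step below matters most.

1. Weaken the stimulus while keeping your antagonist treatment fixed. Titrate the two formats separately, including 0.4 to 0.5 µg/ml for coating and 40 to 50 ng/ml in solution. Use doses that still give clear vehicle responses.

2. Give every treatment an unstimulated control, since the drug changes starting shape. At about five minutes, measure roundness as 4 × area/(π × major axis²). Test whether the antagonist reduces the chemokine-induced change, and handle centrosomal actin likewise.

3. Record cAMP and PKA biosensors every ten seconds after adding soluble CXCL12. Although the receptor signals through Gi, expect a small, transient cAMP rise and PKA activation within roughly half a minute, with deformation nearer two minutes. Calcium contributes to the rise, which you can test with BAPTA-AM (20 µM, 30 minutes). Avoid forskolin as a mimic, because its large, lasting cAMP increase rounds T cells.

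4. At your original CXCL12 doses, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It releases type II PKA from anchoring proteins, so cAMP cannot outcompete it.

Write that PKA contributes if activation comes first, the antagonist inhibits at the weaker stimulus, and Ht31 agrees. Present the high and low doses together.

Tell your committee that the basis for this reasoning is mostly pharmacological and from a single cell line, and that H89 may have additional effects. Competition has been inferred, so test it by imaging PKA in antagonist-treated cells at the high dose. Renewed activity supports it. A response that persists with PKA clearly suppressed points toward H89's other targets.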